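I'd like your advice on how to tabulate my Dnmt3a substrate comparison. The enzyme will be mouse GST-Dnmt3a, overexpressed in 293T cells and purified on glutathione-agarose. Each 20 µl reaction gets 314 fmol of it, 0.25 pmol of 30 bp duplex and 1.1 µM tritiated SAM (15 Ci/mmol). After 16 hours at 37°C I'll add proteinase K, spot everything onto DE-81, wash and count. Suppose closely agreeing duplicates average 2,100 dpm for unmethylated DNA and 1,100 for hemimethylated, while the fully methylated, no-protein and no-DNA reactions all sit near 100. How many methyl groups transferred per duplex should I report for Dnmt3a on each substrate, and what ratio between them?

At 15 Ci/mmol, one fmol of methyl groups gives 33.3 dpm. Subtracting the 100 dpm background leaves 2,000 and 1,000 dpm, or 60 and 30 fmol, on 250 fmol of duplex. SAM, at 22 pmol, is in large excess.

The substrates differ in target number as well as methylation state. Assuming identical sequences with every CpG hemimethylated in the second, the unmethylated duplex offers twice as many acceptor cytosines. That factor does not cancel in a per-duplex ratio, and it alone predicts the observed difference. The fully methylated control shows that labelling outside those sites is negligible.

Human methyltransferase carried over from the 293T cells would not cancel either, since it is absent from the no-protein blank and also needs unmethylated cytosines. The main candidate, DNMT1, strongly favours hemimethylated DNA, so it cannot plausibly explain the larger signal on unmethylated DNA. It could inflate the hemimethylated value, and supplying a third of that signal would shift the ratio to 3:1. However, affinity purification of an overexpressed protein should leave little host enzyme, and the counts show no excess on hemimethylated DNA that needs explaining. A major contribution is therefore unlikely, although a catalytically inactive preparation would measure it directly.

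The table should give 0.24 methyl groups per unmethylated duplex and 0.12 per hemimethylated duplex, a ratio of 2:1. These should be labelled as 16-hour yields, with a note that incorporation per available cytosine is about equal, so the ratio does not establish an intrinsic preference for unmethylated sites.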